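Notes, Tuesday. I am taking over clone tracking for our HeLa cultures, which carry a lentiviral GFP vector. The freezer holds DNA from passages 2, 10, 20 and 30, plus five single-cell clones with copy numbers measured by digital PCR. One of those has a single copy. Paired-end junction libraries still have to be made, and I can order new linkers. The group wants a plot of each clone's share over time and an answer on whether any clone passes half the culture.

The answer depends on the biggest clone, and I could get that wrong in two ways.

The worse is losing it altogether. Its reads share one flank, so if our HeLa differs from the reference there, the customary 95% BLAT identity cutoff could reject nearly all of them and inflate everyone else. The other is counting shear lengths. A large clone runs out of new lengths, so a true majority could look like half or less, even with maximum-likelihood correction.

I will order linkers with a unique molecular identifier (UMI), made of two random six-base blocks around a fixed anchor. I will reject anchor mismatches and save the UMI before trimming.

I will align pairs with BWA-MEM and no whole-read identity cutoff. Reads must match exactly at the first three genomic bases and align over at least 60. Those overlapping repeats stay only with high mapping quality. Ambiguous hits get their own table, since clustering them could invent an abundant site. I will merge positions within about seven bases and confirm that site counts have plateaued there.

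Abundance will be a site's distinct UMIs divided by the sum over all sites. I will calculate read and fragment fractions too, and suspect saturation if the leader's fragment fraction lags well behind. For small clones, fragments may be just as good.

These failures are documented in only one cell line, and most clones survive strict filtering, so I need my own controls. Each clone with k copies should show k major sites near 1/k. I will also dilute the single-copy clone into polyclonal DNA from 0 to 100%, including 50% and 75%. I will choose settings, including mapping quality, by mean squared error, inspect every clone for dropout, and then freeze them for all passages.

If I am required to use BLAT, I will compare 95%, 80% and no cutoff, relax its internal threshold too, and inspect any site that jumps.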